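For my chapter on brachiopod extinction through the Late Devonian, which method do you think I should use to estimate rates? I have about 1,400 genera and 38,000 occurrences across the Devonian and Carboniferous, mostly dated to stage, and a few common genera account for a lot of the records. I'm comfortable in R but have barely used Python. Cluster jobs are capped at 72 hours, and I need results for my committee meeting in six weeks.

I'd use Alroy's second-for-third rates in the R package divDyn. They suit stage-level data, correct for incomplete sampling and run in seconds. They also use only presence or absence in each stage, so your common genera won't dominate through sheer numbers of records.

Clean the genus names, keep occurrences assignable to a single stage and run divDyn(), taking ext2f3 as your estimate. Keep the full Devonian and Carboniferous span, because the method needs neighbouring stages and loses estimates at the edges. Bootstrap genera 1,000 times for intervals, giving each resampled copy a new ID. I'd report rates per stage, since dividing by duration dilutes a pulse in a long stage like the Famennian.

The alternatives each have a place:

- Foote's per-capita rates come in the same output and make a familiar comparison, though poor sampling smears extinctions backwards.
- Capture-mark-recapture, using Pradel models in RMark, is better if your committee wants sampling and extinction estimated jointly.
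- PyRate is useful for estimating when rates shifted, but stage-level dates limit that advantage, and setup and convergence could eat much of your six weeks.

Aim for a first figure within two weeks, with sampling completeness plotted underneath. Check any Famennian atrypids or pentamerids early on, since misdated or misidentified survivors will blunt your end-Frasnian peak.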